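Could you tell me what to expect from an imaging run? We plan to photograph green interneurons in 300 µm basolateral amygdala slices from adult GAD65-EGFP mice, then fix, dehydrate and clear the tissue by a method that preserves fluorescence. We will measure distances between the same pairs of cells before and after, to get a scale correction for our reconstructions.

You are naming cells by one label, away from where its selectivity was established, and labels can pick up extra targets in new surroundings. An antibody that seems to recognise only the enzyme PKM2 on blots can also capture its relative PKM1 from native extracts. Likewise, about a third of your green cells are probably principal neurons.

That misleads when their numbers or properties get credited to interneurons. Your cells, however, are only landmarks, and a principal neuron marks a position as well as an interneuron does.

Expect the distances to shorten with dehydration. Use any green cells you can confidently find twice, and divide the original distance by the final one, treating depth separately from the slice plane. You need no identity stain.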